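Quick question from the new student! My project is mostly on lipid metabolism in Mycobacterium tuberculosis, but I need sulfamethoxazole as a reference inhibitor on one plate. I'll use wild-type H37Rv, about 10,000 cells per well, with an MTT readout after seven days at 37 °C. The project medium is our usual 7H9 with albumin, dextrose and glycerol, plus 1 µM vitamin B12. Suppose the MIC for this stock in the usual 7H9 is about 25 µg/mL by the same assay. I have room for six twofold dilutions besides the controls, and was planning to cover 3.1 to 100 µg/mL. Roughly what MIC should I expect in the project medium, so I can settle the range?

Sulfamethoxazole blocks folate synthesis, and vitamin B12 touches folate metabolism, so it is worth tracing whether the supplement could move your result. The link is methionine. M. tuberculosis makes it using either MetE, which needs no B12, or MetH, which does. Both enzymes also return methylated folate to the usable pool.

Adding B12 turns down production of MetE. In a strain with defective MetH, that could impair growth and trap folate in its methylated form, making the cells look much more sensitive. Wild-type H37Rv has a working MetH, however, so the same supplement that turns one route down lets the other take over. Folate recycling should continue.

Could B12 protect the cells instead? The drug acts earlier, competing with para-aminobenzoic acid in the production of new folate. B12 does not supply that compound or bypass that step, and recycling alone cannot provide enough folate for a growing population. There is therefore little reason to expect a large rise in MIC.

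A weak MTT signal can also reflect slow growth or a small inoculum, but your reference value comes from the same assay, drug stock and base medium, so those influences are already included. What remains is ordinary variation of about one twofold dilution. Your series has three steps below the expected value and two above, which comfortably covers that.

Expect an MIC of about 25 µg/mL, with 12.5 to 50 counting as normal variation. I am fairly confident that B12 will make no meaningful difference in wild-type H37Rv. Keep your planned series of 3.1, 6.25, 12.5, 25, 50 and 100 µg/mL.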